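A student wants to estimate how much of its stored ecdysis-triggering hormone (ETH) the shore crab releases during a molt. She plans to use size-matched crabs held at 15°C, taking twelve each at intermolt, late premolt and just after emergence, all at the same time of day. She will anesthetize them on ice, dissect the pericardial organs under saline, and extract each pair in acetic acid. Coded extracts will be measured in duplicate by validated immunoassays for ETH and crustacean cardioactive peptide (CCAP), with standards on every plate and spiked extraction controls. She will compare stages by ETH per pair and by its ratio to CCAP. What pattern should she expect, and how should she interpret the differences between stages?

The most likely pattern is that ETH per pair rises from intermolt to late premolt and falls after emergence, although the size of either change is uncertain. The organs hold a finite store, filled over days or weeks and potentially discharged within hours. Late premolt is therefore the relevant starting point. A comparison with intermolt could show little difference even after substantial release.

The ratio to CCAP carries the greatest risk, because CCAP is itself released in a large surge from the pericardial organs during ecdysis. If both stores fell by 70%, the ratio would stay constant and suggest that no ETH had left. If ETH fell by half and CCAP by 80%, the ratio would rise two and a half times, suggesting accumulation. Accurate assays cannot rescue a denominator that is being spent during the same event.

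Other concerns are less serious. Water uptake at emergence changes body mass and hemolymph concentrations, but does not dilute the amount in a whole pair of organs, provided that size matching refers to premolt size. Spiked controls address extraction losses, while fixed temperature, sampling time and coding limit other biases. None of these controls covers the dissection itself, which could matter far more. Where in the organ is the hormone, and is that part recovered equally well from every crab? If it is localized, a small tear could look like a large discharge. The answer comes from limited experimental evidence in shore crabs rather than from principle. Their ETH lies mainly on the anterior and posterior bars near the branchiocardiac veins, and these are easily lost when the organs become fragile at the molt. CCAP is spread throughout, so even a selective fall in ETH could reflect missing tissue.

She should record whether the bars are present before extracting each pair, and compare only complete organs across emergence, stating the exclusions for each stage. Hemolymph taken during active ecdysis would provide independent evidence of secretion. A fall in complete organs would estimate net depletion, with CCAP reported on its own. A fall in unverified organs supports no percentage, however narrow its confidence interval.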